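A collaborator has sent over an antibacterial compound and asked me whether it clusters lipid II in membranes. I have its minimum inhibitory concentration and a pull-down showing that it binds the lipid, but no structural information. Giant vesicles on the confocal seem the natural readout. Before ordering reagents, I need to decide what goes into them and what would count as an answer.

My biggest decision is where the fluorophore sits. The customary site is the stem lysine, yet for all I know this compound needs the stem, in which case a dye there might erase clustering altogether. Support for that worry is narrow, but I could not interpret a blank result. I will label the tail's omega end.

That means turning omega-azido undecaprenol into its phosphate, then into lipid II with UDP-MurNAc-pentapeptide, UDP-GlcNAc, MraY and MurG. I will couple 0.3 mM NBD-alkyne to 0.1 mM lipid using 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate. The reaction sits overnight in 1:1 water/methanol, unlit and at room temperature. Once purified on DEAE cellulose and quantified by phosphate, the probe goes into DOPC at roughly 0.4 mol%.

Patches unique to treated vesicles will be a provisional yes. Either answer needs dye-free backing, so I will book atomic force microscopy for bilayers with zero and 1 mol% native lipid II. Physiological claims must wait for repeats in 1:1 DOPC/DOPG, with and without 1 mM calcium.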